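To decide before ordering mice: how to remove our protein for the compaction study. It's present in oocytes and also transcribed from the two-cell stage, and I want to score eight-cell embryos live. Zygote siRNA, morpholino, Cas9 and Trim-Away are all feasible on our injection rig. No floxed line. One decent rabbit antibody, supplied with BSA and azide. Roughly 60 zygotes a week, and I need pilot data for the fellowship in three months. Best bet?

Trim-Away is your best bet, because it removes the maternal protein. The other three only stop new supply, so normal compaction would tell you little.

- Clean the antibody first. Use protein A or a BSA removal kit, then exchange into PBS on a 100 kDa spin filter to remove azide. A carrier-free lot saves this work.
- Start with about 0.5 to 1 mg/ml antibody and 200 to 400 ng/µl mCherry-Trim21 mRNA in the needle.
- Check depletion a few hours after zygote injection and again at eight cells, because new synthesis can exhaust the antibody. Blot if abundance allows, since injected IgG confounds staining.
- If protein returns, add siRNA or a morpholino. If embryos arrest early, give Trim21 at the zygote stage and antibody to each blastomere at two or four cells.
- Split each week's embryos between specific antibody, rabbit IgG plus Trim21, and uninjected controls. Time compaction from the third cleavage so that delay doesn't look like failure.

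Order mice for two or three validation weeks first, then plan four scoring runs. If the antibody won't deplete the native protein, fall back on zygote siRNA and measure what remains at eight cells. That still makes a useful pilot, especially if the maternal pool turns over quickly.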